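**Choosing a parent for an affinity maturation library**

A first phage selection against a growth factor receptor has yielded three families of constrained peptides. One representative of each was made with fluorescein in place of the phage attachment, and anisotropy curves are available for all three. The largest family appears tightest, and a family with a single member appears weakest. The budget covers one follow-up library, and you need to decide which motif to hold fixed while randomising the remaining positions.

Establish the parents' affinities without dye before fixing any motif. The present order compares conjugates, and fluorescein can weaken binding a hundredfold even where a phage fusion was accepted. You could spend the library improving a peptide that is worse than one you already own. The frequency of such errors is unknown, so test your own candidates.

1. Obtain all three peptides unlabelled, making sure to include the lone hit.
2. Determine each Kd by surface plasmon resonance (SPR). Alternatively, compete each against its own fluorescent version, with enough receptor to bind 50–80% of that tracer. Fit the full competitive equilibrium using the tracer's measured Kd, since simple IC50 conversions ignore depletion.
3. Switch to SPR if competition values cluster near the receptor concentration. Do not count failure to displace another family's tracer as weakness, because the sites may differ.
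4. Build the library around the tightest unlabelled parent.

For screening its descendants, label that parent at each terminus separately and keep a tracer whose Kd lies within a few-fold of the unlabelled value.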